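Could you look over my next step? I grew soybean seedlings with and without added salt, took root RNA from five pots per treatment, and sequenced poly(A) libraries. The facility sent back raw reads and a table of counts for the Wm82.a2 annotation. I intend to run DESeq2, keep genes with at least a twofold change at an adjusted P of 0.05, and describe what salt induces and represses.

Before you describe anything, find out which of those genes are really ribosomal DNA. Your annotation contains dozens of such entries. If one treatment retains less rRNA, they can all appear lower there, pass your cutoffs and fill a quarter to a third of that side of the list. That estimate rests on little evidence, so measure your own share.

Run barrnap on the genome and intersect its predictions with the gene coordinates. Also search the transcripts against nuclear, chloroplast and mitochondrial rRNAs, starting at 90% identity across 100 bases. Gene descriptions won't reliably identify them.

Next, divide each library's rRNA-matching reads by its total reads, counting each once, and graph this fraction by treatment and extraction batch. Low, even values mean you should see little effect.

Run DESeq2 with the flagged rows dropped before normalization, then with them included, and give both sets of induced and repressed totals. Interpret the cleaned set, inspecting hits that follow the rRNA fraction within a treatment. Leave ribosomal protein genes in as their own category, because they make real mRNAs.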